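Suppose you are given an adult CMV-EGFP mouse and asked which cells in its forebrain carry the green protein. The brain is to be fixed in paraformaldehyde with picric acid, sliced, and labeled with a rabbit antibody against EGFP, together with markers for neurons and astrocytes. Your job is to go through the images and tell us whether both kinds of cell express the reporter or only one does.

Heat those slices before the primary antibody goes on. Give them 15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine. Why bother? In this tissue, ordinary staining lights up many neurons and leaves astrocytes faint, so you would think your stain had worked and your reporter was mostly neuronal. After heating, astrocytes stain far more strongly. So take slices from a mouse without the transgene through the same heating, staining and imaging, and call an astrocyte positive only when it is brighter than that control.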